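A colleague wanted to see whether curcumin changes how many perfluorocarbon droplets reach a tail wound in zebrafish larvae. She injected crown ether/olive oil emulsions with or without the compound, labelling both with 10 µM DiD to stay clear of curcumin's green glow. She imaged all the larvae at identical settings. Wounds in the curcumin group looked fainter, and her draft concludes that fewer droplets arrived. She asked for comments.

First compare the emulsions themselves, matched for oil, cosolvent and processing. Resuspend them, read serial dilutions at one gain, and calculate R = (loaded − blank)/(drug-free − blank). Expect R below 1, because curcumin dims DiD in shared droplets despite their distant spectra. Fainter wounds could therefore hold just as many droplets. Repeat with DiR, a close homologue that curcumin appears to spare, and adopt it if R matches 1 within batch variation. Otherwise, calibrate each emulsion separately. This ranking rests on little evidence and may differ inside larvae.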